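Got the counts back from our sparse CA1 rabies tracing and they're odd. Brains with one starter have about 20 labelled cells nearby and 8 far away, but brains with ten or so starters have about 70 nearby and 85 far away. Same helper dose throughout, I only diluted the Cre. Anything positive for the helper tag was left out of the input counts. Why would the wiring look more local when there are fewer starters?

Most likely the wiring is the same, and each brain has a fixed background of local cells that rabies infected directly. Your distant counts scale nicely, at about 8 per starter, while the local counts fit about 5.5 per starter plus a constant 14 or 15. That constant would be most of the local label in a one-starter brain but only a fifth of it with ten.

The likeliest source is Cre-independent TVA expression from the helper, whose dose you kept constant. A trace of TVA admits EnvA rabies even when the tag is undetectable, so excluding tag-positive cells doesn't remove these neurons. They rarely make enough G to support spread, so they inflate only the local count. Unpseudotyped virus in the rabies stock is the next candidate, although it often labels distant cells too. Neighbouring starters could also share more of their local inputs than their distant ones, which would make local counts rise less than proportionally.

To separate these, inject three or four mice with helper and rabies but no Cre, and two with rabies alone, keeping batches, doses and survival time unchanged, since label accumulates. Around 15 local cells and no distant ones without Cre, and none with rabies alone, would confirm TVA leak. Label with rabies alone calls for a cleaner batch. If both are blank, shared inputs become more plausible. Check any brains you already have with no starters, since they may give you the answer today.

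If it is leak, try the helper at threefold, tenfold and thirtyfold dilutions with and without Cre, keeping G high if it is on a separate vector. If dilution costs too much spread, switch to the lower-affinity TVA66T, which was developed for local tracing.

For the existing data, regress local and distant counts on starter number across individual brains and compare the slopes. Subtracting the no-Cre mean from the local counts only can correct group averages, but it can't tell you which individual cells are real inputs. Check that your conclusions also survive subtracting the highest control count. If a brain's local count doesn't exceed that, keep it in the analysis and report its local label as indistinguishable from background.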